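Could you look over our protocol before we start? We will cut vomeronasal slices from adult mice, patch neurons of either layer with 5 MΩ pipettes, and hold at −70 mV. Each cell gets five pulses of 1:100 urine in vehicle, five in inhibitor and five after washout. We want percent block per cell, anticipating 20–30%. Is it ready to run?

Your controls are sensible, but the protocol asks for a percentage without saying how much signal it is a percentage of. Every recording system has a floor below which differences blur, and careful bracketing doesn't lower it.

Here the whole urine response will be just 2–4 pA, and the inhibitor will take away about a picoampere or less. That is near the floor, so you risk discarding an effective compound. I wouldn't run it yet.

Replace the urine with 10 nM 17β-estradiol 3,17-disulfate (E1050), diluted from DMSO stock that day, with vehicle matched throughout. Responding cells give about 500 pA, so your expected block becomes 100–150 pA. The reason for the larger current isn't known, and it has been documented only narrowly, so begin by confirming its size and stability with your mice and internal.

Confine your search to the apical layer, and be prepared for a hit rate anywhere from 12% to below 1%. Calcium imaging may help you locate responders. Once you have one, use 5 s pulses and keep your vehicle, inhibitor and washout sequence.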